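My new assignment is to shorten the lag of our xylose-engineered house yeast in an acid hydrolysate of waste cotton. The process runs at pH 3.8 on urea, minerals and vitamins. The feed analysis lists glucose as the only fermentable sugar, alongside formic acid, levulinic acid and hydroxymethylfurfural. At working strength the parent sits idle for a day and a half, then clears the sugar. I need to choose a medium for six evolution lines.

I should evolve all six directly in the process medium, by ordinary serial transfer.

The time to worry about a lean medium is when yeast must work through hexoses and acetate before reaching xylose. If poor nutrition halts them partway, passaging can improve survival while never rewarding use of the last sugar. Giving most lines yeast extract is then a way to carry them into that phase. But my feed contains only glucose, and the parent already finishes it on urea. The strain's xylose pathway has no job here. What I need is a quicker start, which is just what routine passaging favours.

I'll begin at a dilution where growth comes easily and restart each flask at OD600 0.1 or less, so that cell numbers can't substitute for tolerance. I'll transfer as growth flattens, strengthen the hydrolysate when improvement slows, and freeze stocks along the way. Then I'll compare single colonies with the parent at working strength and keep the quickest starters that still finish the glucose with a good ethanol yield.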